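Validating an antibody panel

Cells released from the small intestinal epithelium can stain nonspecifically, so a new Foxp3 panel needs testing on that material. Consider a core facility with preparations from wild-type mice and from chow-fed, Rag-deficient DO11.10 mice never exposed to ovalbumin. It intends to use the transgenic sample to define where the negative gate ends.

That gate could exclude real Tregs. In these transgenics, Foxp3+ cells can form a larger share of gut CD4+ cells than in wild type, even with none in the thymus and hardly any in the spleen. They also match thymic Tregs in Helios, Neuropilin-1 and DNA demethylation, and purified food only reduces them. Set the gate using fluorescence-minus-one controls and internal Foxp3-negative populations. Then measure untreated transgenics separately for each tissue and diet before calling any sample negative. Reports conflict, which makes this local check necessary.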